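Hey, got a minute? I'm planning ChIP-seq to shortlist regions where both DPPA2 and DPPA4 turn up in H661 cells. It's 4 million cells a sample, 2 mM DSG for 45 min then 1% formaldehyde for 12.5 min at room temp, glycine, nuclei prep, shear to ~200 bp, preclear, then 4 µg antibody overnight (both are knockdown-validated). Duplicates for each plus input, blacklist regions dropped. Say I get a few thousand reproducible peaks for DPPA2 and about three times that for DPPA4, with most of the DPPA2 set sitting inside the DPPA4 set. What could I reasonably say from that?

A ChIP peak reports DNA recovered through its cross-links to whatever the antibody captures, averaged over millions of cells. DSG followed by formaldehyde will therefore recover proteins tethered through partners, along with some brief contacts. To spoil the shortlist, however, incidental contacts would have to recur at thousands of the same positions for both proteins. Random encounters mostly add diffuse background, and these are ordinary dual-fixation conditions. DPPA2 and DPPA4 are also known to heterodimerise, and one recruited through the other still counts as present.

Open, active promoters can give peaks with unrelated antibodies, which input and blacklisting do not fully remove. If there were no real sharing, the expected picture would be strong peaks unique to each protein, with overlap confined mainly to modest peaks at the most accessible sites. For that to explain most of the DPPA2 set, a knockdown-validated antibody would have to recover chiefly background from precleared chromatin. That is unlikely, particularly if the strongest DPPA2 peaks are among those shared.

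Detection sensitivity matters more for the unequal counts. Equal antibody masses do not give equal recovery, and a modest difference in enrichment can move thousands of weak sites across the calling threshold. This could explain the whole threefold difference while leaving the shared sites valid.

The reasonable conclusion is that most detectable DPPA2 regions in H661 cells are also occupied by DPPA4, and that the reproducible intersection, ranked by enrichment for both, is a sound shortlist. The pattern fits joint action, although it does not establish direct DNA binding, simultaneous presence on one DNA molecule, or dependence of either protein on the other. The remaining DPPA4 peaks are best described as regions where DPPA2 was not detected.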